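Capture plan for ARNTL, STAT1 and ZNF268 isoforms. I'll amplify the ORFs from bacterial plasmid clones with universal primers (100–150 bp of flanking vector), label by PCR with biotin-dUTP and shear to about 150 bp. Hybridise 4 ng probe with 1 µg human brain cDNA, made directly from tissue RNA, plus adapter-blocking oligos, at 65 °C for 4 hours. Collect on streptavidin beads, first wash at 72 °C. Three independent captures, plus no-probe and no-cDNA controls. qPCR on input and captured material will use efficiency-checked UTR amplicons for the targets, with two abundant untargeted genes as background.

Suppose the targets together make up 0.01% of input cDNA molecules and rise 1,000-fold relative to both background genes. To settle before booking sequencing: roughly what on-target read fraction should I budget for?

I'll start with what the enrichment means. For every 10,000 input molecules, I have one target and 9,999 others. Raising the target 1,000-fold relative to the rest gives 1,000 against 9,999, or about 9%. That holds if the two background genes represent everything else, so I need to consider what might be captured preferentially without their showing it.

The vector flanks come to mind first, since some sheared probe fragments will consist largely of plasmid sequence. They would matter if the library contained matching vector, as a pool of cloned cDNAs might. This cDNA comes directly from tissue RNA, however, so those fragments have essentially no partners, and short chance matches should not survive a 72 °C wash. They merely waste some probe. The UTR amplicons also lie outside the ORF probes, so probe carryover should not inflate the measured enrichment.

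I take ZNF268 a little more seriously, because its zinc-finger repeats resemble those of many other transcripts. To halve my estimate, relatives would have to contribute as much material as the whole remaining pool. If they made up roughly 0.5% of the input, they would need about 200-fold enrichment on average, a fifth of what perfect matches achieve. Most have mismatches scattered throughout a 150-base stretch and should be strongly disfavoured by the hot wash. I expect some close relatives among the reads, probably costing a percentage point or two at most.

I would budget for about 9% on-target reads, assuming reads roughly track molecule counts. That means around 11 million total reads per million on-target reads, with a modest allowance for related transcripts and length bias. The three genes will share those reads unevenly, so I would set the final depth by the least abundant one.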